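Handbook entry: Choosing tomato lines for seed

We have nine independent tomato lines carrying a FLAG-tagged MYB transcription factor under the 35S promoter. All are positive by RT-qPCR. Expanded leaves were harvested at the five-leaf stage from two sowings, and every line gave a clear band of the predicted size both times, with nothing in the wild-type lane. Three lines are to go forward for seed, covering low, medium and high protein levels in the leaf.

1. Keep sampling leaves. Moving to the organ where the native gene peaks, and treating live cells with MG132, is useful when leaves contain transcript but show no protein, possibly because they degrade it. These leaves give reproducible bands.
2. Run all nine lines together, using equal loading and an unsaturated exposure, so that the signals are comparable.
3. Normalize to total protein to correct for loading, and pick a low, a medium and a high line.
4. Test function separately, because a visible band does not prove that the tagged factor is active.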